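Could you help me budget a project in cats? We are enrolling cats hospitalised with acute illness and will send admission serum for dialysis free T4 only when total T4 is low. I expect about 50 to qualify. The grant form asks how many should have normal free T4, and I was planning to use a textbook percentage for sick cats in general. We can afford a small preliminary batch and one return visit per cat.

Start by asking your laboratory for results from similarly ill euthyroid cats with low total T4, using its current kit and feline reference interval. A general percentage includes cats with normal total T4 and may overstate your yield.

In dogs, the subgroup figure can be anywhere from about two fifths to nearly all. Laboratories disagree for unresolved reasons, and that range may not transfer to cats, so use your preliminary batch to check.

If only pooled data exist, calculate p = 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare. Sick cats can have high free T4, so read p as "not low" and budget for a range.

Keep to one laboratory, one thaw and one admission sample per cat. Report low, normal and high proportions with exact binomial intervals.

Use the return visit to confirm euthyroidism, since low results during illness don't establish hypothyroidism. The canine interval is two to four weeks after discharge, but check that each cat has recovered.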